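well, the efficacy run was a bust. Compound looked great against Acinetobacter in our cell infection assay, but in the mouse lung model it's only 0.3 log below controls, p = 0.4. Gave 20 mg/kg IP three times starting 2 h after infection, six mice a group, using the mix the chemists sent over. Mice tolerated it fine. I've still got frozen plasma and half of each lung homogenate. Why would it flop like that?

My bet is that too little free compound reached the lung for long enough. Rapid clearance, high protein binding or precipitation after IP injection could each do that, and good tolerability may simply reflect low exposure. Ask the chemists exactly what the mix was, whether it was a solution or suspension, and whether it stays clear when diluted into warm buffer.

Your frozen samples are the quickest test. Have parent compound measured by LC-MS/MS in plasma and lung, using control samples for spiked standards, and compare with the active concentration in cells after allowing for binding. High levels would argue against poor delivery, but low ones mean little if collected long after the last dose. In that case, run a single-dose PK study with samples from about 15 minutes to 8 hours, including lavage fluid. Poor absorption calls for a new vehicle or route, and fast clearance for more frequent dosing.

The next possibility is that it gets there but doesn't work in that environment. Repeat your potency assay with 50% mouse serum, if the assay tolerates it, and separately with 1 to 5% lung surfactant. A large shift means you need more exposure or a different analogue. If it acts on host cells or blocks invasion, also check it in mouse cells, and bear in mind that much of the lung burden is extracellular.

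Then look at the model. Many Acinetobacter strains are cleared by immunocompetent mice, leaving little room for a drug effect. If control counts fell, use neutropenic mice or a more virulent strain. Six per group will usually detect only around a log or more, so a modest effect remains possible, but I wouldn't just add mice.

If the mix was DMSO/PEG400 and controls got it too, it may have narrowed the gap, since it can lower bacterial counts and inflammation even when injected away from the infection. That's uncertain for Acinetobacter and only three doses, so compare it with saline in infected mice before changing the model. If it lowers counts, try aqueous cyclodextrin, checked the same way.

I'd hold the repeat until you have PK, then test two or three doses with saline and vehicle controls, a 2 h baseline group and an antibiotic the strain is susceptible to. If systemic exposure can't be achieved, intratracheal dosing will tell you whether the compound is worth optimising.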